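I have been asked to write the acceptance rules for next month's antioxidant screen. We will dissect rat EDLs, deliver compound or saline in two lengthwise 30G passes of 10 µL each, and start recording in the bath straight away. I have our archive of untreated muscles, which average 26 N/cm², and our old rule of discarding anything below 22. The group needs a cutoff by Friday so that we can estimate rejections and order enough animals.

These baselines will come from freshly punctured muscles. Thin as it is, the needle alone should cost about 30% of maximal force, with nothing detectable added by the saline. I therefore expect 0.7 × 26, or about 18 N/cm², and our old rule would reject most properly prepared muscles. Twitches could hide the loss, so I will judge force at 100–200 Hz. Because that factor is thinly supported, I will pilot untreated, needle-only and saline groups with matched handling, then base the cutoff and animal order on the saline values.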